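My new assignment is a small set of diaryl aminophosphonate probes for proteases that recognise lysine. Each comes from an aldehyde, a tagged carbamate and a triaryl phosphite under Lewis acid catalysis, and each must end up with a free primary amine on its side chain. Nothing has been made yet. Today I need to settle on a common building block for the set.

I am tempted by two Boc groups, since mono-Boc aminopentanal cyclises, but that would leave me with 5% at best. I will build on 5-azidopentanal and hope for around two thirds, piloting each ester because examples are few.

I should match conditions to the phosphite: copper(II) triflate in dichloromethane without reductants for phenyl, boron trifluoride etherate in acetonitrile for 4-acetamidophenyl, and a screen for others. Polymer-supported triphenylphosphine in THF with water will free the amine over three days.

My azides stay small-scale, shielded and undistilled, with inorganic azide washed out before any dichloromethane, acid or copper.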